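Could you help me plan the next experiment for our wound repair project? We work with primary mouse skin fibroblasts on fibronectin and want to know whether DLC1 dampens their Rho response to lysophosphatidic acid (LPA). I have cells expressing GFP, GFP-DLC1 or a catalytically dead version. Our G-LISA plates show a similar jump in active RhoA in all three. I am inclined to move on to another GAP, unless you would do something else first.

I would examine the basal membrane before dropping DLC1. In endothelium, it can block Rho activation there without lowering total RhoA-GTP, and G-LISA probably dilutes such effects. I can't promise that fibroblasts behave alike, but this will test it.

Add dT-2xrGBD, a sensor recruited to endogenous active Rho, to all three populations. Use the lowest expression that responds clearly, and plate at equal density on fibronectin-coated glass.

The essential choice is total internal reflection fluorescence microscopy, which isolates sensor arriving at the bottom of the cell. Lock the focus and angle, then collect an image every 10 seconds for 3 minutes before LPA and 12 afterward. For each footprint, divide the background-subtracted mean intensity by its pre-LPA average. Check vehicle and an inert membrane marker too, since contraction alters this signal.

Let a pilot set your comparison time and cell numbers, then perform at least three independent experiments. If only wild-type DLC1 flattens the trace while a parallel pull-down still shows activation, it is restraining Rho locally and deserves to stay in your project.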